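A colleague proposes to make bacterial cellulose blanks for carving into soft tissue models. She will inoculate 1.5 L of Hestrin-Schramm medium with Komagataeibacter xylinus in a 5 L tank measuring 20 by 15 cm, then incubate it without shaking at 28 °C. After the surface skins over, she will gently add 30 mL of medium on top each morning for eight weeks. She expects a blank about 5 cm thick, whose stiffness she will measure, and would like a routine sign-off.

The schedule is reasonable, but this tank will yield loose sheets that slide apart under the knife. Spread over 300 cm², her 30 mL is only 1 mm deep, yet that is enough to submerge a free-floating pellicle. New cellulose then forms above it without bonding to it.

She should fasten stainless steel mesh across the tank, level with the meniscus of the freshly inoculated medium, so that the first pellicle develops in it. The mesh must stay at that height for all eight weeks. It prevents sinking, and her unchanged morning feeds will then produce a single piece.

The order should specify an aperture near 1 mm. A 2 mm mesh grips so firmly that more of the blank is lost on removal, and a 0.18 mm mesh gives no attachment. Whether attachment is essential for cohesion remains unsettled, but 1 mm provides it with a manageable release.

Her feeds total about 1.7 L, which fits the tank, and 5 cm is a realistic target. Approve the plan with the mesh installed from the first day.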